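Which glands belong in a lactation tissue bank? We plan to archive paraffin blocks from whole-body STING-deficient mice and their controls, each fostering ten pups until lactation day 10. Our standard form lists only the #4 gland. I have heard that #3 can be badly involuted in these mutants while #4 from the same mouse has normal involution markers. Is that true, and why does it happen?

Yes, it is true. By day 10, #3 has lost many alveoli, its pSTAT3 and cleaved caspase-3 are up, and its pSTAT5 is down. The #4 gland has somewhat small alveoli but normal markers. The reason is still a puzzle. The two sites might have different built-in developmental signals, or failing pups might stop using the #3 teats, letting stagnant milk trigger involution. A bank of #4 alone would hide the regression from every future user. Archive #3 and #4 from every mutant and control in separately labeled blocks, along with records of teat use and pup deaths.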